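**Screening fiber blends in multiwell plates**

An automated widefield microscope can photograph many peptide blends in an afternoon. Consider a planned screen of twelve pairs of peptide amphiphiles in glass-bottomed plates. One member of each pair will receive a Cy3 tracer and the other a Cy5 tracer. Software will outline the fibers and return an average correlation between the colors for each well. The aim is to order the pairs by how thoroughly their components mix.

The correlation between two channels belongs to the labeled sample and its measurement. In cationic C16 peptide amphiphile fibers viewed by TIRF, exchanging Cy3 and Cy5 between monomers changes its mean and distribution, even at 5 mol% labeling distant from the β-sheet segment. The effect has no established general size or direction, so a widefield screen of other pairs cannot be presumed free of it. Uniform labeling need not cancel the bias, and thousands of fibers will not average it away.

Before ordering pairs by their images, plate each in both dye assignments, using several independent preparations handled together. Calculate one mean per preparation. Assignment matters when these means differ clearly more between assignments than among repeats. Pooling the assignments removes bias only if the two biases are equal and opposite.

By default, obtain the order from unlabeled material, as follows.

1. Mix the monomers before assembly at a series of compositions, including each pure monomer, at a fixed total concentration such as 40 µM. Allow assembly to finish.

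2. Measure circular dichroism near 220 nm. For mole fraction x of monomer A, compare the signal with x·S(A) + (1 − x)·S(B), where S is the pure fiber's signal. Clear deviation suggests mixing. Agreement is consistent with segregation, including segments within shared fibers, but is uninformative when the pure signals are similar.

3. Dilute 4 mM equimolar co-assemblies and pure fibers 100-fold into D2O, and verify that fibers persist.

4. Follow each monomer's fully deuterated fraction by mass spectrometry from minutes to days. The two masses must be distinguishable.

5. Compare each blend with its pure fibers. Converging kinetics suggest mixing. Among segregated pairs that share a fast-exchanging monomer, greater slowing of that monomer suggests less segregation, which can break ties left by CD.

Present the result as an inferred, qualitative order, and give the plate imager the job of classifying shared fibers, separate fibers and large blocks.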